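A yeast geneticist naturally assumes that comparing a knockout with its parent isolates one gene's contribution. But the workhorse strain MLY40α already has a faulty RIM15 gene, which magnifies the effect of certain deletions on colony shape.

Dengue researchers likewise trust their standard mice, which lack receptors for the immune signal interferon. A drug that works in normal cells can fail in these animals, possibly because it needs that signal to act. Both workhorses come with something missing.

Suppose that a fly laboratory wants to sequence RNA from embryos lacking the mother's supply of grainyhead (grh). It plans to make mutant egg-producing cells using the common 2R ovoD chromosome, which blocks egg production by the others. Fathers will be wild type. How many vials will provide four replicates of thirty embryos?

The calculation presumes a sound stock, yet an old tool's deficiencies can surface when combined with something new. Here, as with the yeast deletion or the drug, the combination matters: this chromosome is lethal over grh alleles, probably because ovoD sits in grh. Extra vials would only waste weeks.

Make the clones over FRT42D ubi-GFP, with grh on the same FRT, and hand-pick nonfluorescent embryos. Schedule from a pilot, dividing 120 by the product of the nonfluorescent and correctly staged fractions to find how many need screening. If mutant fathers are added later, allow time to validate their marker, since ftz-lacZ stripes can go missing without maternal grh even when the balancer is present.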